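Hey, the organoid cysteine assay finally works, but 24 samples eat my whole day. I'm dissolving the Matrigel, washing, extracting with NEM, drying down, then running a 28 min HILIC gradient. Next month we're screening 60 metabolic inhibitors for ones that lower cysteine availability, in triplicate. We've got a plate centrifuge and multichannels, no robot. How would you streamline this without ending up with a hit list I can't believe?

I'd extract directly in the well, skip the dry-down and shorten the LC run. Dissolving Matrigel is slow and lets cysteine change before you quench it.

1. Seed equal 5 to 10 µL domes in 96-well plates. Put each replicate on a separate plate with randomised positions, eight vehicle wells, Matrigel-only blanks and cystine-free positive controls.
2. Treat briefly, say for 6 hours, and image before harvest. Check viability on a sister plate, since dying organoids will look like hits.
3. Aspirate, rinse quickly with warm saline and add 100 µL of cold 80% methanol containing your usual NEM and labelled cysteine-NEM. Seal, shake cold for 20 minutes, spin at 3,000 g for 15 minutes and transfer.
4. Dilute fivefold in 0.1% formic acid and run a 5 minute gradient on an aqueous-compatible C18, with pooled QCs every 12 injections. That's roughly a day unattended. If sensitivity suffers, inject undiluted extract on a shortened HILIC method.
5. Normalise to imaged organoid area, because Matrigel swamps protein assays. Collect glutathione-NEM and a few amino acids to spot general leakage.

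First, compare both methods on vehicle, partially depleted and starved wells. Look for matching fold changes, low blanks and vehicle CVs below about 20%. Then confirm hits with fresh organoids, a dose response and your original method.

Both methods could miss inhibitors that raise pyruvate, because it binds cysteine reversibly and NEM pulls that cysteine back out. Retest those without NEM on HILIC, looking for more pyruvate adduct (m/z 190.018, negative mode) and less of cysteine's stable triose phosphate conjugates (192.034). These surrogates are unproven in organoids and also fall when glycolysis is blocked, so check them in starved wells and measure triose phosphates too.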